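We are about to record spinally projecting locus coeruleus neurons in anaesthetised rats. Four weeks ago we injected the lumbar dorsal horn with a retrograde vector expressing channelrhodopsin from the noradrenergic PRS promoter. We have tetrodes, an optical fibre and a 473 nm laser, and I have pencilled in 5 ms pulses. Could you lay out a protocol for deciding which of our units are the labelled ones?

The most useful change is to add 1 s pulses and assign labels from the resulting rise in firing.

Retrograde labelling gives modest photocurrents, and these neurons charge slowly. Approximately, latency = −τ ln(1 − ΔV/(IR)). For a time constant τ of 36 ms, resistance R of 220 MΩ and distance to threshold ΔV of 10 mV, a current I of 300 pA takes 6 ms, but 60 pA takes 50 ms. Requiring locking to brief flashes therefore misses something like a third to a half of excited units. That requirement exists to reject indirect excitation, yet activating noradrenergic cells here appears to inhibit their untransduced neighbours.

Pilot the repeats, intervals and significance threshold below, and then fix them.

1. Search ventrally, using light to reveal silent cells. Take two minutes of baseline, looking for broad spikes and a burst followed by a pause after contralateral hindpaw pinch.
2. Apply ten to twenty 1 s pulses at about 20 mW, separated by 15–20 s, or longer if firing has not recovered.
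3. Test counts during each pulse against the previous second by paired permutation. Tag units with a consistent increase at p < 0.01 and matching evoked and spontaneous waveforms.
4. Mark unchanged or inhibited units untagged when nearby responses confirm illumination, remembering that they could still project spinally. Use "ambiguous" only for poor isolation, inconsistent responses or doubtful light delivery. Slowness does not qualify.
5. Run twenty pulses each at 5, 20, 100 and 200 ms, 3–5 s apart. Describe latency, jitter and spike probability without withdrawing any tags.
6. Confirm that expression is limited to cells staining for dopamine β-hydroxylase. If it is not, return to strict timing criteria.

The loss estimate is rough, the case against indirect excitation comes from young rat slices, and other labs have had mixed results. Check your own preparation by looking for unresponsive units beside tagged ones, illuminating opsin-free rats and collision testing essential units from the cord.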